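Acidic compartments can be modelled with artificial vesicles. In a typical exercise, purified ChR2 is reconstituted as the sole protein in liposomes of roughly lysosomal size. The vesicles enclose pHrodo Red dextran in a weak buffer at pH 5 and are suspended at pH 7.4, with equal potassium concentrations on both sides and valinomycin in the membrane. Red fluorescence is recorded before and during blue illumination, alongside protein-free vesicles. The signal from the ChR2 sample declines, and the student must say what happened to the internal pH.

Such a decline arises when protons move down a prepared concentration gradient. Light opens ChR2, protons leave the acidic interior, and pHrodo becomes less fluorescent as pH rises. Valinomycin allows potassium to move inward in compensation, preventing a voltage from building up and halting the flow.

The same prediction is unsafe in a lysosome with a working V-ATPase. In HEK293T cells, activating lysosomal ChR2 acidifies the lumen unless that pump is blocked. One unproven explanation is that cation efflux allows enough extra pumping to exceed the leak. For this reason, the chloride pump NpHR3.0, driven at 594 nm, is used to raise pH in those cells without inhibitors.

In these liposomes, ChR2 is the only protein. There is no V-ATPase to push protons back in, so the direction follows from the gradient and the standard analysis applies.

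First, subtract the reading of a dye-free blank from every time point. Second, average the corrected readings before stimulation to obtain F0, and plot each corrected reading as F/F0. Third, treat the protein-free vesicles in the same way, which accounts for bleaching and passive leakage through the lipid. Fourth, check that a ChR2 sample kept without blue light declines more slowly than the illuminated one. Fifth, add the potassium–proton exchanger nigericin at the end to collapse the remaining gradient and mark the signal at full equilibration. Finally, if numerical pH values are required, equilibrate vesicles with nigericin in potassium-matched buffers of known pH and construct a calibration curve.

A light-dependent decline beyond that of the controls means that the interior became less acidic through proton efflux. The signal may level off above the nigericin value if some vesicles contain no functional channel. The student can report alkalinisation directly, with no need for bafilomycin or another opsin, while confining the conclusion to the reconstituted system.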